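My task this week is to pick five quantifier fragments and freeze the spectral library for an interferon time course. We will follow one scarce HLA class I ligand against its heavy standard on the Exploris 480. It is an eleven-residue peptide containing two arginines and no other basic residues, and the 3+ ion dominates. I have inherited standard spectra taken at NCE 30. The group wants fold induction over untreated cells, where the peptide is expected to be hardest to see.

Every fold change will depend on that weak baseline, so I need the right collision energy before choosing fragments. The heavy standard corrects for response, but it cannot restore lost ions.

Three charges against two Arg, Lys or His residues leaves one proton loosely held, which probably makes this backbone fragile. The inherited spectra may therefore underrepresent the best long fragments. I expect an optimum near 15 or 16, although the 2+ form might want the mid-twenties. Wanting five quantifiers is no reason to aim higher, since all five can be intense while precursor still survives.

That estimate needs checking. I will infuse the standard, collect five scans at each even NCE from 4 through 42 in random order, and average them. Among fragments of three residues or more, with precursor-derived peaks removed, I will plot the fifth highest absolute intensity against energy and take the maximum, making sure both flanks fall. Only then will I record the library by LC-MS, pick quantifiers, and run light and heavy at that same energy.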